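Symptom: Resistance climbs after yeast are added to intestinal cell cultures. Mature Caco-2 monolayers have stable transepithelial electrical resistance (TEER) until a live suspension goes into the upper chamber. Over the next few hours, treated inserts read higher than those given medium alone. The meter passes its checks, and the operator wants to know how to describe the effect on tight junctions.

Likely cause: Harmless and pathogenic yeasts alike push TEER upward for about six hours, even when junctions are coming apart. Settling and growth may add resistance, although this explanation is unproven. The increase is evidence of neither a tighter barrier nor an undamaged one.

Check: Try a low dose, a high dose and a harmless comparison species. An increase that follows dose across species suggests a nonspecific response.

Remedy: Change the readout, because no established correction exists.

1. Qualify fresh monolayers by TEER before exposure.
2. Include 1 mg/mL Lucifer Yellow in the apical yeast suspension and in the control medium.
3. Measure basal fluorescence at time zero, then hourly for seven hours or longer, exciting at 425 nm and detecting at 540 nm.
4. Express the treated fluorescence gain as a percentage of the control gain. Results consistently over 100 mean leakage, while an early lack of difference settles nothing.
5. Exclude cell death before blaming junctions.

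If you cannot repeat the experiment, report that resistance increased, as is usual with yeast, and that junction status remains unknown.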